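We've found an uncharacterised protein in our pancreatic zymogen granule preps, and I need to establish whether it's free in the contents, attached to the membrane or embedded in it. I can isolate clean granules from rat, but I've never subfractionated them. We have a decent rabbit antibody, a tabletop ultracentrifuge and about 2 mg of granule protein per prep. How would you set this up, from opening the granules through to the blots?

I'd lyse the granules at mildly alkaline pH, then extract the membranes in parallel with salt, carbonate and detergent. Membrane is only a few percent of granule protein, so pool two or three preps if your signal is weak.

1. Resuspend 2 mg in 2 ml of cold 0.1 M sodium bicarbonate, about pH 8.2, with protease inhibitor cocktail, benzamidine and soybean trypsin inhibitor. Leave on ice for 30 to 60 minutes until it clears, freezing and thawing once if needed. Save 5% as input.
2. Spin at 150,000 g for 30 minutes at 4 °C and keep the supernatant as contents. Mark the tube, as the pellet will be tiny. Wash once and save the wash.
3. Split the membranes into 200 µl each of buffer alone, 1 M NaCl, fresh 0.1 M sodium carbonate at pH 11.5, and 1% Triton X-100 in buffered saline. Respin after 30 minutes on ice.
4. Precipitate the extracts and wash with TCA, and dissolve all pellets in sample buffer. Heat promptly, because pancreatic proteases can work in SDS. Try 70 °C for 10 minutes, since boiling aggregates some membrane proteins.
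5. Load equal proportions of each supernatant and pellet. Separately, compare input, contents and membranes at equal granule equivalents. Probe for your protein, amylase for contents, and VAMP8 or syntaxin 3 for integral membrane.

A free protein will follow amylase. A peripheral one will pellet initially, then come off in salt or carbonate, although adsorbed content proteins do this too. An embedded one will resist both and usually dissolve in Triton.

Carbonate can leave some contents behind, and these may even float with membranes. If amylase persists, or only a little of your protein stays, retest for 30 minutes on ice in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin to open vesicles and disperse aggregates. This buffer is designed for mammary caseins and may not suit pancreas, so check that amylase leaves while your integral marker pellets.

Carbonate resistance can also mean a lipid anchor, so follow up with PI-PLC, using GPI-anchored GP2 as the positive control. If your protein resists Triton too, float the membranes through sucrose to exclude free aggregates. For partial carbonate release, Triton X-114 partitioning gives an independent test of hydrophobicity.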